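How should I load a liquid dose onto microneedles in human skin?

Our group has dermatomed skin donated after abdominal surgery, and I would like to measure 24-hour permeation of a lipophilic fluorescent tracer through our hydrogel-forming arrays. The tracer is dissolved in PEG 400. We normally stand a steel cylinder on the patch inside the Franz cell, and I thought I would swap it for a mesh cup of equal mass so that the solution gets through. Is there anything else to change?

Best answer: Replace the cup with a rigid grid that is clamped into the cell. Your arrays will hardly swell in PEG 400, so they rely on moisture from the tissue. A cup that just sits there can let them work free while still dry, and you will get cells with no tracer delivery at all. An adhesive foam border holds them, but covers some backing and may reduce permeation.

Here is the full procedure. Steps 4 and 5 matter most.

1. Measure tracer solubility and choose enough receiver co-solvent for sink conditions. A reasonable range to explore is 5–30%.
2. Attach skin about 350 µm thick to the underside of a 0.5 mm steel spacer ring. The ring goes around the array and lets it expand.
3. Rest the skin on dental wax and press the array in for 30 seconds. A flat syringe plunger helps if your finger will not fit.
4. Place a rigid steel grid over the array and spacer. Try a disc 28 mm across and 0.5 mm thick, with about 60 mm² open in the middle. Round holes or a cross will do.
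5. Move the stack off the wax onto the receiver, put the donor on top and clamp it all together.
6. Now pipette about 1 mL of solution onto the grid and seal the donor.
7. Take your first sample by 15 minutes, as there may be almost no lag.
8. Run cells without needles to measure passage through the surrounding skin.
9. Open every cell at the end. You want swollen, embedded needles and a full pattern of holes with methylene blue. An imprint with unswollen needles and no delivery means the array came out.

The evidence is thin and comes from one hydrogel on newborn pig skin, so first check in a few cells that the spacer suits your backing and its swelling.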